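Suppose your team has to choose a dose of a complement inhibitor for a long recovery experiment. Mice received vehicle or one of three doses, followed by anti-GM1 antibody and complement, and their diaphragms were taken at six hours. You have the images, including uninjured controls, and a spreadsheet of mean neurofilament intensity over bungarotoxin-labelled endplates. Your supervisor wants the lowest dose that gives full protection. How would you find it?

Notice the six hours. That soon after anti-GM1, neurofilament may be shattered but still bright, flattening your curve so that an inadequate dose looks sufficient. The evidence is narrow, so check injured against uninjured images yourself.

Then rebuild the response variable. Take at least 100 endplates per mouse, chosen on bungarotoxin alone, and sort their terminals blind into continuously branched, fragmented or absent. Divide the continuous ones by the total and multiply by 100. Fragments count as injury. Plot that percentage for each mouse, and find the dose where it approaches uninjured levels.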